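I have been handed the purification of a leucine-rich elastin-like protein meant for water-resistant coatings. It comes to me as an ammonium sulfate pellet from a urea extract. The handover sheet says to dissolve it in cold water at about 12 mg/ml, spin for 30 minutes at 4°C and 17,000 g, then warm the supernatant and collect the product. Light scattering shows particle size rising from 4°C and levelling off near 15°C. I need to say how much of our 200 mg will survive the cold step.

My first thought is that everything will pellet, but 4°C is only where aggregation starts. Most of the protein should stay in the supernatant, with more lost the longer I spin.

Supernatant mass is input × (1 − loss). I will pencil in 130 mg for the written protocol and 160 mg for a brief spin. Those allowances rest on thin evidence, so I need my own numbers.

I will resuspend at about 7.5 ml of cold water per gram and spin aliquots for 2, 5, 10, 20 and 30 minutes, checking their temperatures afterward. Clear liquid can hide early aggregates, so both fractions go on a gel. After correcting band intensities for dilution and volume, I get loss by dividing the target protein in the pellet by its total in both fractions. The batch gets the shortest spin that clears contaminants.

Should I put urea back to keep everything dissolved? At 4 M it could push the transition beyond practical warming, leaving me nothing to collect. I will change the timer first.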